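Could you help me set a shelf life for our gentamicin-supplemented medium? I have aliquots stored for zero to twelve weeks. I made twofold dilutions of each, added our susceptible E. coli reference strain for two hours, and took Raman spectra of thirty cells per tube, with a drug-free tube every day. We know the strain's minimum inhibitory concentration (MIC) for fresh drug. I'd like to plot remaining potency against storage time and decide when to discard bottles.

Most people would average each tube's spectra and fit a linear model. Near the MIC, though, gentamicin can raise nucleic-acid bands relative to protein in some cells, lower them in others, and leave the rest unaltered. The average then looks nearly untreated, and you could condemn good medium. A straight boundary also misses one of the two responding groups.

Get the endpoints cell by cell before fitting any decay curve.

1. Background-correct and normalise, then subtract that day's drug-free mean from every spectrum, controls included.
2. Train a radial-kernel support vector machine on these differences, using untreated cells as "no effect" and cells given inhibitory doses of fresh drug as "effect". Tune it within training folds.
3. Classify the cells from stored aliquots and let the majority decide each tube.
4. Find the greatest dilution factor still voting "effect". Divide it by the fresh medium's factor to estimate remaining potency.

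Endpoints are good to roughly one doubling, so small losses will be invisible. This use is unproven, so hold out whole days and check both voting and averaging against overnight growth.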